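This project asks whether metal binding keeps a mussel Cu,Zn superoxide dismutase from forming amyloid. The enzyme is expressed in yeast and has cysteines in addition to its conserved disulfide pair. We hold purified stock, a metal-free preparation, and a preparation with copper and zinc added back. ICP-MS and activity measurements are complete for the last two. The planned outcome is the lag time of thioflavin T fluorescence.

A reconstituted dismutase can be fully metalated and fully active even though copper has irreversibly oxidized its free cysteines. Human SOD1 in this state can fail to aggregate where cell-metalated protein does. A simple comparison of apo and reconstituted enzyme could therefore overstate protection, so our interpretation will rest on thiol counts and on controls that avoid or undo reconstitution.

We will first reserve purified stock as the as-isolated control and measure its metals, expecting that copper sites may be partly empty.

All three preparations will be labeled at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, at pH 7 and 37 °C, for three hours. We will count upward band shifts on SDS-PAGE relative to the stock, because buried cysteines may not react fully. A variant lacking free cysteines will serve as the negative control.

Any loss of labeling will prompt intact mass spectrometry for added oxygen at +32 or +48 Da. We will also reduce the protein, remove the reductant and relabel it to learn whether the loss is reversible.

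Reconstituted enzyme will then be challenged under conditions that aggregate the stock. We will begin with those suited to human SOD1, namely shaking with a Teflon bead at 37 °C in either 1 M guanidine at pH 3 or 0.1 M TCEP at pH 7. The human protein typically lags for 10 to 35 hours, but the mussel stock will determine our run length. A reconstituted aliquot will be stripped again and run alongside.

Inhibition will be assigned to bound metal only if thiols are preserved and stripping restores aggregation. In any other case, the primary comparison will be stock versus apo-enzyme, reported with measured occupancy.

Thiol loss alone will not be presented as the cause of inhibition. That evidence is correlational, and the reconstituted enzyme may also contain more copper than the stock.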